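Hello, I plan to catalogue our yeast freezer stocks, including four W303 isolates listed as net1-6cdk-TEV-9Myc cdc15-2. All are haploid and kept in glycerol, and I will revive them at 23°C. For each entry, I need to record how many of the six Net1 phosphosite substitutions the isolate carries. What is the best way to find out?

A tag and mutations on one protein give me pause, since an added piece can change how a protein works. A small terminal tag can silence a light-driven pump, for example. Your own allele reportedly worsens cdc15-2 when tagged, yet suppresses it when untagged, and the reason is unknown.

To mislead you, though, the tag needs an answer that depends on protein function. It may well affect how these isolates grow, but you are asking which codons are present, and it cannot change how those read.

Use the stocks as they are. Extract genomic DNA, amplify NET1, sequence across all six sites, and align each isolate's reads with the wild-type gene.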